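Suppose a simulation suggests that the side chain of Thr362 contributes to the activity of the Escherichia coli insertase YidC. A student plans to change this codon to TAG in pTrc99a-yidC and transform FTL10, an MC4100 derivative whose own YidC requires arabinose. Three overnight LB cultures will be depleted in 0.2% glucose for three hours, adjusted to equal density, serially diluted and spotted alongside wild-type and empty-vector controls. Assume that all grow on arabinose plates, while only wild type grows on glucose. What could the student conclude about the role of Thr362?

Let's start with what the plasmid makes. TAG is the amber stop codon, and the MC4100 background has no amber suppressor. With no orthogonal tRNA and synthetase supplied, translation ends after residue 361 of 548. We lose 187 residues, about a third of the protein, including most of the conserved membrane core that performs insertion.

Could readthrough supply enough full-length protein? At a stop codon, release factor 1 outcompetes near-cognate tRNAs, leaving roughly one percent readthrough or less. Even if plasmid expression were ten times the native level, we would get at most about a tenth of the normal amount, with some other amino acid at position 362. The failure on glucose therefore cannot distinguish too little protein from an inactive substitution.

Now let's check depletion. Three hours allows roughly four to six doublings, diluting existing YidC around 15- to 60-fold, and forming a colony takes about twenty more. Carryover will run out, as the empty vector confirms. Growth on arabinose only shows that chromosomal YidC supports the cells. Those controls work, but we would expect this same pattern whether the threonine side chain were essential or irrelevant.

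So we can conclude only that YidC truncated at this position fails to complement, and nothing specific about Thr362. The student should make T362A, ideally with T362S and T362V to separate the hydroxyl group's role from side-chain size. We would then repeat the spotting and check full-length protein in membranes from depleted cells by immunoblot. Poor growth despite normal protein levels would support a role for the side chain.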